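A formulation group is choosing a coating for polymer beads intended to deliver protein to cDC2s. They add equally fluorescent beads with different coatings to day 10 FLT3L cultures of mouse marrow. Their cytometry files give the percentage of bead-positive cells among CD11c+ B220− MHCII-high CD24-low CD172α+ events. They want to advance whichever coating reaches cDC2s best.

Start by asking which cells can produce a bead-positive event. This gate includes both cDC2s and CD115+ CX3CR1+ precursors of the DC lineage. Call the precursor share s, and let a and b be the proportions of precursors and cDC2s that acquire beads. Then:

Bead-positive proportion = sa + (1 − s)b.

The group needs b. Yet s can reach about half, and precursors capture beads much more readily, so a coating can win merely by raising a. It would then be delivering protein to cells that prime T cells poorly.

One pooled percentage cannot determine b, so it must be measured directly. Incubate with beads at 37°C, with a 4°C binding control. Chill the cells and add CD115, CX3CR1 and CD83 to the stain. Draw quadrants from fluorescence-minus-one controls, and rank coatings by background-corrected uptake in CD115− CX3CR1− cells, distinguishing mature ones by CD83. Sort those double negatives for any priming test.

Report s for each culture. No equivalent precursor is established in vivo, so this exclusion needs testing before use in tissues.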